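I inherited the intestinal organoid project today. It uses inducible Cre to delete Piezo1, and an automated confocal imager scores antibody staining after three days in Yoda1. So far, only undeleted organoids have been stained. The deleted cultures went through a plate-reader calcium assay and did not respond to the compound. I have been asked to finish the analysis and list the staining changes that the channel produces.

My first impulse is to list them all, but that stretches a few minutes of recording over three days of drug action. They may well all disappear, as slow Yoda1 effects often do after deletion. Still, proteins can keep part of their response even where early transcripts lose much of theirs. The literature points both ways, and the reason is untested, so anyone using these organoids needs to check directly.

I need deleted and control cultures on the same plates, both exposed to the inducer, with several Yoda1 doses and matched vehicle. I will run three independent experiments, add an early RNA collection, and verify calcium loss and an intact ATP response each time.

The essential calculation is one ratio per endpoint: log(treated/vehicle) after deletion over log(treated/vehicle) in controls. Values near zero earn a place on my list, provided the control response is strong and the interval is narrow. I will also test genotype by treatment, blocking on experiment.

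What if some staining still responds? Cre can miss cells, and a well average could hide them. I will derive and validate null clones before writing "off-target" anywhere.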